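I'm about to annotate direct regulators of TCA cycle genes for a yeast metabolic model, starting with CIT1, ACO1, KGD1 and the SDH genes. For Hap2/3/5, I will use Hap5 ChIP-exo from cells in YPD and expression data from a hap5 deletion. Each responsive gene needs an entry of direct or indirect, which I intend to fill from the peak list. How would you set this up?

Add a third entry, "candidate". About one occupied Hap2/3/5 site in three can be absent from a map like yours, and the neighboring genes are about as likely to need the complex as those at detected sites.

1. Enter responsive genes with a peak over a promoter CCAAT motif as direct.
2. Measure your recovery of independently known targets. Good recovery gives absences more weight.
3. Before any bench work, search a second high-quality ChIP dataset for the missed targets and your responsive, motif-bearing genes. It may fill most gaps.
4. Enter the remaining Hap-dependent genes with proximal motifs as candidates.
5. If known targets stay missing too, mutate the candidate motifs or footprint them by CPD-seq, which compares UV damage in cells and naked DNA. Confirm that footprints vanish in the deletion.

Is this certain to find every direct link? No. Two maps can miss the same site, and although CPD-seq does recover Hap sites that ChIP-exo misses, faint footprints can slip through. Leave unresolved links in the model as candidates.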